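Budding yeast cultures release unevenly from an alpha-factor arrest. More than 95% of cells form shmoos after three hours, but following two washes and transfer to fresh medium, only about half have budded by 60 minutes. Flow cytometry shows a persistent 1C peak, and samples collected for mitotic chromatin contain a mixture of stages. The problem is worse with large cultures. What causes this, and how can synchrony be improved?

Alpha-factor carryover is the likeliest cause, especially as the problem grows with culture size. Large pellets retain more pheromone, and bar1 strains respond to tiny amounts.

1. Improve removal. Collect cells on a wide filter and rinse with several culture volumes of warm medium, or split the pellet and wash three times. Release into a clean flask with 50 to 100 µg/ml Pronase to destroy the remaining peptide.

2. Shorten the arrest. Three hours and excess pheromone can delay recovery. Start at an OD600 of 0.2 to 0.3 and stop when about 95% are unbudded, usually after 90 to 120 minutes at 30°C. Typical doses are 50 ng/ml for bar1 cells and 5 µg/ml for BAR1 cells, which may need a second dose.

3. Keep cells warm and aerated. Slow harvesting, cold medium and crowded flasks all delay Start. Prewarm everything and fill flasks to no more than a fifth.

To distinguish these, release one large arrested culture into small flasks with and without Pronase, alongside the bulk culture. Rescue by Pronase indicates carryover, improvement in both small flasks indicates growth conditions, and no improvement points to the arrest or harvest.

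Expect most cells to bud within 30 to 45 minutes in YPD. For mitotic chromatin, sample every ten minutes, or release into 15 µg/ml nocodazole if spindle loss is acceptable. Otherwise, use Cdc20 depletion.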